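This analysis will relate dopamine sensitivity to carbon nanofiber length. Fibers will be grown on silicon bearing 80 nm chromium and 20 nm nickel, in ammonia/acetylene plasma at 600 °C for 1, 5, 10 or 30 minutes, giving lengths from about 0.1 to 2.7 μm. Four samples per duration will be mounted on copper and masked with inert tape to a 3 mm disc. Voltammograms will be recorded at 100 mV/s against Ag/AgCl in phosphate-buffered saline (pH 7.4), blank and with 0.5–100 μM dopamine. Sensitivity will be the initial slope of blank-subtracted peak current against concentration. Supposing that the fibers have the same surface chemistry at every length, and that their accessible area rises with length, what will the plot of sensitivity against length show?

Let's work up through the electrode and ask what else each part does. The copper and silicon carry current and stay dry if the tape seals, and a leak to copper would be conspicuous in the blank. The tape fixes the same footprint throughout. Chromium and nickel may touch solution, especially under short fibers, so could they oxidize dopamine? Chromium passivates, while the plasma leaves much of the nickel in particles at the fiber tips. Neutral phosphate favors passivation, and nickel's familiar oxyhydroxide catalysis needs alkali and higher potentials. Chloride may cause slight corrosion, which the blank would show. To flatten our trend, these small, passive surfaces would have to rival the signal from micrometers of carbon. At most we expect an offset at the short end.

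Next, what does the carbon do besides transfer electrons? At 100 mV/s our diffusion layer is roughly 10–20 μm thick, so extra area within a 2.7 μm forest would add little purely diffusive current. But PBS keeps dopamine cationic, and it adsorbs on carbon while we wait to scan. More wall therefore stores more dopamine. Sites may saturate or foul with oxidation products towards 100 μM, but our initial slope largely avoids that, given fresh solutions and a consistent wait. Blank subtraction removes the growing capacitive background.

We should see sensitivity rise with fiber length, lowest at 0.1 μm and highest at 2.7 μm, plausibly by severalfold. We shouldn't expect the full 27-fold length ratio, because diffusion supplies a baseline at every length and the tallest forests may not load fully before the sweep.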